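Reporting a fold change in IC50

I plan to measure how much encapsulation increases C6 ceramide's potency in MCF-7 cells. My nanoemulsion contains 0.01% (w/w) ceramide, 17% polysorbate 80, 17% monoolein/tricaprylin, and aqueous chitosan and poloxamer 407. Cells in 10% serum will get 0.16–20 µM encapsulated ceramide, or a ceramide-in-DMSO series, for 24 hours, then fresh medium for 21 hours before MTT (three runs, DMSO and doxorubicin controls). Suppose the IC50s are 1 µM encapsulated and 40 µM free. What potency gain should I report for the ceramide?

You can't report a potency gain for the ceramide from this design. The IC50 ratio is 40, but the carrier could account for much or all of it.

At 0.01%, with a molecular weight near 400, the stock contains roughly 250 µM ceramide. Reaching 1 µM is only a 250-fold dilution, which leaves about 0.7 mg/mL polysorbate 80 and another 0.7 mg/mL monoolein/tricaprylin on the cells for 24 hours. Those levels are in the range where surfactants and monoglycerides can damage membranes and reduce viability, even with 10% serum. The free ceramide wells get none of this, and neither the DMSO nor the doxorubicin control tests it.

Run ceramide-free nanoemulsion at matching dilutions on the same schedule. If its curve overlaps the loaded one, your IC50 reflects carrier toxicity. To measure a real gain, raise the ceramide loading until active doses arrive in an amount of carrier that leaves viability intact. Until then, report 1 µM only as the whole formulation's IC50, expressed as ceramide content.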